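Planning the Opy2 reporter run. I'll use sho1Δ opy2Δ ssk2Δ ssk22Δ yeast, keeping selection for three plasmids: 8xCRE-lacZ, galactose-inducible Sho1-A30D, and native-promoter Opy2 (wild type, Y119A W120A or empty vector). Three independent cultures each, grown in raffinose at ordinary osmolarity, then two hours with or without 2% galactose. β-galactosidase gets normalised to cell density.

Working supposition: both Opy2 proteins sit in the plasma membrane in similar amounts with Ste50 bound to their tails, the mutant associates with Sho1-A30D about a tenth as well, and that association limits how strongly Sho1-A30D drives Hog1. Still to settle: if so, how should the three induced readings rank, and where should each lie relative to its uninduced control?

Let's trace the routes to Hog1. Deleting SSK2 and SSK22 closes the Sln1 branch, so our signal must pass through Ste11, which Opy2 brings to the membrane via Ste50. Galactose supplies Sho1-A30D to drive that route without osmotic stress.

Could overexpression rescue the weaker association by mass action? It would have to nearly saturate even the mutant, and we are supposing that association is about a tenth as good and limiting, so a gap should remain. We shouldn't expect exactly a tenth of the signal, though, because the cascade is nonlinear and the mutant still anchors Ste50.

Could galactose itself trigger the reporter? At 2% it adds roughly 110 mM solute, a mild osmotic step. Sho1 is scarce at that moment and the Sln1 branch is disconnected, so any contribution should be small.

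We therefore expect the induced readings to rank wild type highest, Y119A W120A next and empty vector lowest. Wild type should rise well above its uninduced control. The mutant should rise much less, probably modestly above its own control. Empty vector should stay at about its uninduced level, since Sho1-A30D still needs Opy2 to recruit Ste50 and Ste11. All three uninduced readings should be low and similar.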